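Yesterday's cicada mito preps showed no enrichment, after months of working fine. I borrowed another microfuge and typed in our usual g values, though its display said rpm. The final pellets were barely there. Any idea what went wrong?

Almost certainly the microfuge ran your numbers as rpm. In a typical 8 cm rotor, 700 rpm gives only about 45 × g, and 6,000 rpm about 3,200 × g. At settings like those, the first spin fails to clear nuclei and the second leaves many mitochondria suspended, with more lost at each wash.

Switch the display to rcf and re-enter your values, or convert using rpm = 1,000 × √(g / (11.18 × r)), with r the rotor radius in centimetres. Check one fresh prep by qPCR before running a full batch.

If you kept yesterday's supernatants cold, recombine them with any unextracted pellets and repeat both spins correctly. They may well be usable for DNA, though respiration work needs fresh tissue.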